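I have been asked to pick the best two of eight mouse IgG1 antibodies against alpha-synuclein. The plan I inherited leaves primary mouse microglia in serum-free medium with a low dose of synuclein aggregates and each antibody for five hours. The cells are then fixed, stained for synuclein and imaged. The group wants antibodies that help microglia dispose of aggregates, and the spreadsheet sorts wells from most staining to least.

What would a good antibody look like here? The cells are eating and digesting for all five hours, so I will see only uptake minus degradation. Fcγ receptor engagement promotes lysosomal clearance. With tau, effective IgG1 can roughly halve staining, while complexes that cannot engage the receptors can roughly double it. Our spreadsheet could put the worst clearers first. That evidence is narrow, so I must establish the direction for synuclein.

1. I will run a time course and choose an endpoint with control staining well above background. Even an early one may include degradation.
2. I will premix aggregates with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C, and include matched isotype, aggregate-only and untreated wells.
3. I will stain with a rabbit antibody against a distant epitope and measure S, the above-background spot area per viable cell.
4. Within each of three preparations, I will calculate R = S(candidate)/S(isotype), then provisionally rank by net lowering, 1 − R, across doses.

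Dim cells could also mean blocked entry or a hidden epitope, so each hit needs three checks.

5. I will run its D265A variant, or add anti-CD16/CD32 from 1.5 hours beforehand, titrating up to about 3 µg/ml. A rebound would support receptor-driven clearance. With identical variable domains, it would also argue against masking.
6. I will titrate bafilomycin A1 from one hour beforehand, with and without antibody. Restored staining would implicate lysosomes, but basal degradation is inhibited too, so I cannot treat it as an uptake score.
7. I will confirm delivery to acidic compartments with pHrodo-labelled antibody, including wells without aggregates because free antibody also enters cells. If the group wants uptake itself, I will also measure synuclein loss from the medium.

If the controls agree, I will recommend the two strongest lowerers, noting that a lost epitope proves neither complete digestion nor benefit in animals.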